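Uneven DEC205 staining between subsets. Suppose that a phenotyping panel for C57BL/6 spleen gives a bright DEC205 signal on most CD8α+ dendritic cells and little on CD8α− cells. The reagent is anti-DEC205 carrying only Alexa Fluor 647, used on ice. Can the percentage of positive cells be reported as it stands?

This is the expected distribution. Anti-DEC205 staining becomes misleading when the antibody is coupled to OVA257–264 or phosphorothioate CpG 1668, since those cargoes attach to mouse dendritic cells in their own right. Your reagent has only a dye on it, so there is no reason to redesign it or to add peptide or oligonucleotide competitors. Use a titrated dose, block Fc receptors, exclude dead cells and doublets, and place the gate with your normal fluorescence-minus-one control. Report the DEC205-positive percentage for each subset.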